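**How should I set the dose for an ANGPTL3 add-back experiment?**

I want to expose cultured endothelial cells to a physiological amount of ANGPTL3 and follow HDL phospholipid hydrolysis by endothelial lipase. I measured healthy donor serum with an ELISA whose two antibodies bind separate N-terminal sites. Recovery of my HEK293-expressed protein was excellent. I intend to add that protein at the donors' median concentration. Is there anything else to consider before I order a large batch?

**Best answer**

That dose will probably supply more than twice the active protein your donors have. Your cells' recombinant supplement is mostly trimer, the form that inhibits the lipase. In serum, the commonest form seems to be a full-length monomer. Your ELISA sees both, even with two N-terminal antibodies, and recovering added trimer cannot reveal that.

Match the dose to serum trimer instead. Split one N-terminal monoclonal into a biotinylated capture portion and a labelled detection portion. Monomers cannot bind both. Calibrate with wild-type protein checked on blue native PAGE, and remeasure fasting sera.

Before trusting the numbers, run serum through Superdex 200, unspiked and with separate additions of wild type and the monomeric mutant L124A. You want one early peak that grows with wild type, while the mutant boosts essentially only the ordinary ELISA. Check whether ANGPTL3/8 cross-reacts too.

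Then centre your dose range on the trimer median (ng/mL divided by 190 gives nM). Monomer predominance rests on few donors, so let your own trimer-to-total ratio settle the adjustment.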